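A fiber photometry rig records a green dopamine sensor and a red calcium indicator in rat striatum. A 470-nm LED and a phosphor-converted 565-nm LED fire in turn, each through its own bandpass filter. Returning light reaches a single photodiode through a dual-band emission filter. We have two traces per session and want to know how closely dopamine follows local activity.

The photodiode sums both emission colors, so only the excitation distinguishes the traces. Let G and Q be the intended green and red signals. After background subtraction,

F470 = G + C × Q

F565 = Q + L × G.

C arises because blue light excites red indicators. Absorption spectra suggest that L is zero, but the 565-nm LED has a second peak near 425 nm, where its bandpass may no longer block. Any violet reaching the tissue excites the dopamine sensor. Both traces then contain G and can correlate without biological coupling. Subtraction gives (1 − CL) × G and leaves the red trace contaminated.

Therefore, eliminate L first by adding a 450-nm longpass to the 565-nm excitation path. Its size is uncertain, and your dichroics may already reject violet, so measure a green-only sample with and without the filter. A drop exceeding normal transmission loss means that affected sessions need repeating.

Now F565 = Q. Obtain C as the slope of blank-subtracted F470 against F565 for pure red protein, at your working ratio of LED energies (power × pulse duration). Calculate G = F470 − C × F565, and then ΔF/F.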